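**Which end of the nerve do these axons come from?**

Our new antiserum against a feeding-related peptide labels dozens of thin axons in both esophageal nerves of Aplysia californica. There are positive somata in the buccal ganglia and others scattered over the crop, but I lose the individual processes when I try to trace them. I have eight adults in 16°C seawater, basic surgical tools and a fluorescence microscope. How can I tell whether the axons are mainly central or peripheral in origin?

Peptide staining fades in axons that have been cut off from their somata, but it takes days, probably because they must degenerate first. You can use that loss to identify the disconnected end.

Under anesthesia, reach the caudal-ventral buccal mass through a 1-1.5 cm incision just above the foot. Cinch 6-0 silk around one esophageal nerve, midway to its first branches, hard enough to interrupt the axons. Stitch the skin and seal it with cyanoacrylate.

Now wait three full days. Transport speeds might tempt you to look for a bright collar tomorrow, but there may never be one, and fading is not dependable by day two.

Fix and stain the ganglia with both nerves, using the unoperated nerve as your brightness standard. Weak labeling between ganglion and silk points to mainly peripheral neurons. Weak labeling beyond the silk points to central neurons.

Three days has only modest support and may not be optimal, so let a couple of animals go longer. Follow up with several biocytin backfills, looking for double-labeled somata.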